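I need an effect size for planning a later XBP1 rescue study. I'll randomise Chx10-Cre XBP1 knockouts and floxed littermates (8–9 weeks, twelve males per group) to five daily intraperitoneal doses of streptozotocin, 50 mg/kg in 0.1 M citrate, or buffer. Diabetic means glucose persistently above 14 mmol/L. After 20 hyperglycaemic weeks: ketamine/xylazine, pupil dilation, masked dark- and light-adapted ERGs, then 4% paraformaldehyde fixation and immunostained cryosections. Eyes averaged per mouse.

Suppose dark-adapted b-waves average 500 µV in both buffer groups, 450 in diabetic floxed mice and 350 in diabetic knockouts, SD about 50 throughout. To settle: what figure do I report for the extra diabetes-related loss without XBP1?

I need to compare what diabetes costs each genotype. Floxed mice lose 50 µV against their buffer controls, while knockouts lose 150 µV. The matching buffer means suggest that the knockout alone isn't lowering the b-wave at this age.

Could streptozotocin itself be injuring the retina? Buffer controls can't separate the drug from the diabetes it causes, but any toxicity shared by both genotypes cancels in the subtraction. To explain the gap, it would have to remove a fifth of the b-wave selectively in knockouts and persist for over 20 weeks. Streptozotocin is cleared quickly and preferentially enters GLUT2-rich cells such as beta cells, so with this low-dose regimen I find months of hyperglycaemia a much likelier cause.

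For precision, four groups of twelve with an SD of 50 give a standard error of 50 × √(4/12), or about 29 µV.

I'd report an extra diabetes-related loss of 100 µV (95% confidence interval roughly 40 to 160), estimated as the genotype-by-diabetes interaction. That is a 30% loss against 10%, or two within-group SDs. For planning, I'd treat 100 µV as complete rescue. Detecting half of that would take about 17 mice per diabetic arm at 80% power and two-sided 5% significance.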